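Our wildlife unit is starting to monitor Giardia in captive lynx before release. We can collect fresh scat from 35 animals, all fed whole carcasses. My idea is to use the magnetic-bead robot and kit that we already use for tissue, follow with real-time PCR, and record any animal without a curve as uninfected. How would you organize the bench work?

A Ct reflects both the parasite DNA present and whatever else left the scat with it. Bead extracts of cat feces are often inhibited enough to hide infections, and lynx may behave similarly.

That transfer is unproven, so split some scats, including known positives. Extract one portion directly. Under a hood, agitate 100 mg of the other in 1 mL of 2:1 chloroform:methanol, using chloroform-safe tubes. Centrifuge, discard the liquids, dry the solids at 40°C, and extract those. Adopt this lipid-removing wash if added control DNA is less delayed and positives amplify at least as early.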